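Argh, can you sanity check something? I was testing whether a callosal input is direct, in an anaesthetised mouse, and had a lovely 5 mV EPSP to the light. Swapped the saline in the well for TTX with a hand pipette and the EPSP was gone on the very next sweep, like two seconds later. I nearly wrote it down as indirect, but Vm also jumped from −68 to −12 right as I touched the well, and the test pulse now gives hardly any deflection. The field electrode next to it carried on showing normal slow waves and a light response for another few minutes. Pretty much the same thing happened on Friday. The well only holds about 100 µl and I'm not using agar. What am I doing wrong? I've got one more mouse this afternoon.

You're almost certainly knocking the cell off when you touch the well. The instant jump to −12 mV and collapsed test response mean you've lost the seal. TTX takes minutes to soak in, as your field electrode showed, so neither this cell nor Friday's tells you about connectivity.

This afternoon, cover the craniotomy with a thin layer of 1.5 to 2% agarose, cooled to body temperature. Before patching, fix inlet and outlet tubes at the well's edge, then exchange at roughly 100 µl per minute, keeping the level constant. Without tubing, add 10 µl of concentrated drug from a manipulator-mounted pipette and remove nothing.

Rehearse with saline on your first cell. If Vm and the test pulse hold, go ahead. If Vm shifts but the test pulse doesn't, check that the ground wire stays submerged. Allow extra time for drug to cross the agarose, using the field's slow waves as your guide.

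For the test itself, use about 1 mM TTX in the well and confirm that current injection no longer evokes spikes. With strong light in vivo (about 20 mW in a 400 µm spot), direct EPSPs should persist without the 4-AP used in slices, presumably because the opsin depolarises terminals enough to release transmitter. If a likely direct EPSP (onset within about 5 ms) vanishes in a healthy cell, check light and expression before adding 4-AP with TTX still present. If the exchange keeps costing you cells today, collect latency and jitter from several cells instead.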